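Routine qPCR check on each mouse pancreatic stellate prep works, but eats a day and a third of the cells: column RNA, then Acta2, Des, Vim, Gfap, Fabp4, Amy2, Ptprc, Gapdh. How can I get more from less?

I'd switch to direct lysis of a few thousand cells and one-step RT-qPCR, which takes about three hours. Cells-to-CT, SingleShot and Luna Cell Ready are all suitable kits.

1. Set aside 2,000 to 5,000 cells at the same stage of every prep, ideally when you use them, since Acta2 rises and Fabp4 falls with time on plastic. Wash well in cold PBS to remove gradient medium and acinar RNases.
2. Lyse in about 50 µl with the kit's DNase. Use 1 µl per 10 µl reaction, in duplicate, because more can inhibit. Freeze the rest at −80 °C for repeats.
3. Keep Acta2, Fabp4, Des, Amy2 and Ptprc. Drop Vim, which most stromal and immune cells express, and Gfap if it's usually near your detection limit. Use those wells for Msln or Upk1b (mesothelium) and Pecam1 (endothelium), contaminants you currently miss. Mesothelial cells can co-purify on the gradient and also express Fabp4, so read their signal against the fibroblast gene Dpt. Add Krt19 if ducts are a concern, though mesothelium expresses it too. Consider Rplp0 as the reference, since Gapdh can shift with activation.
4. Make batches of plates with the primers already dispensed and freeze them. Include a no-RT control, and use diluted whole pancreas RNA as a positive control for the contaminants.
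5. Run two or three preps by both methods to reset your pass limits. A fourfold lysate dilution should add two cycles, and a clearly smaller shift suggests inhibition.

If weak targets drop out or fresh lysates degrade, put 10,000 to 20,000 cells straight into guanidine lysis buffer and use a micro column, eluting in about 14 µl. Those lysates also keep at −80 °C, so if the check is only for your records, you can run several preps together.

For an actual purity figure, which bulk qPCR can't give you, seed a few thousand cells in a glass-bottomed well. Next morning, co-stain for SCA1 (stellate-type fibroblasts) and GPM6A (mesothelium), and count each as a fraction of all nuclei. Retinoid autofluorescence under UV is quicker (photograph immediately, as it bleaches in seconds), but may count mesothelial cells too. Once the stain tracks your qPCR, you could use it routinely and save the full panel for important or odd-looking preps.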